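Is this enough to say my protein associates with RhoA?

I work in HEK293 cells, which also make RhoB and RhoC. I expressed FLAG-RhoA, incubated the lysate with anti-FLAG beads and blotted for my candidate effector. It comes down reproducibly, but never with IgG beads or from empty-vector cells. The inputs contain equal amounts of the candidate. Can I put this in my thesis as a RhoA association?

Yes. Close relatives can mislead you when the capturing antibody is raised against the bait itself, because it may also grab a folded paralog and that paralog's partners. That situation calls for blotting for the relatives and repeating the IP in knockout lysate. Your beads recognize FLAG, however, which RhoB and RhoC lack, and the empty-vector sample already shows that recovery requires your construct. Present the input, control and IP lanes as usual, and write that the candidate co-precipitates with FLAG-RhoA. Whether it binds directly, or also binds other Rho proteins, is a separate question.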